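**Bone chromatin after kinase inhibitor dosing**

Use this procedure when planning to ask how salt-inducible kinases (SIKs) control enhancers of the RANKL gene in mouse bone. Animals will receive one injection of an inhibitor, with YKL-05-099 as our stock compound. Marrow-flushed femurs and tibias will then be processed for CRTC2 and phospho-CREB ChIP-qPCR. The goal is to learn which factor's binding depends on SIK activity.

1. Order SK-124 as the primary inhibitor. YKL-05-099 raises parathyroid hormone (PTH) in mice, so comparing it with vehicle alone can mix hormone effects with SIK effects. At kidney Cyp27b1 enhancers, that PTH probably explains a severalfold phospho-CREB increase, whereas SK-124 brings in CRTC2 without elevating either. Bone also responds to PTH, which is reason to check here.
2. Run both drugs, their respective vehicles and a PTH group, so that you can see what the hormone itself does at your sites.
3. Assay serum PTH in drug and vehicle groups at 0.5, 1 and 3 hours and at sacrifice. Labs do not all see the same response, and normal calcium cannot exclude a rise.
4. Change the formulation or handling if vehicle raises PTH, since your baseline is then disturbed. For a drug-only rise, use hormone blockade or another inhibitor.
5. Pilot the bone harvest times, because kidney timing may not transfer.
6. Compare binding across groups, since agreement between unrelated inhibitors suggests an on-target, possibly indirect, effect. Report a change as SIK-dependent only when it also occurs with PTH unchanged.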